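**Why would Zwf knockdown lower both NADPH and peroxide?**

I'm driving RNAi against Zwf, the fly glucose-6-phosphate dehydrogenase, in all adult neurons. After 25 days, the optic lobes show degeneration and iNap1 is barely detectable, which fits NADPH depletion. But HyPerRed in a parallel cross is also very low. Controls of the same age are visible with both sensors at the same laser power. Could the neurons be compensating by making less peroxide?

**Best answer**

First find out whether your sensors still work. Oxidative stress should lower iNap1 excited at 405 nm while raising HyPerRed. When both vanish, suspect that prolonged redox disruption has extinguished them. Controls can fade less, so matching age and laser power won't protect you. For now, neither your peroxide result nor your NADPH result is interpretable.

Repeat the crosses and sample every genotype at, say, 5, 12, 18 and 25 days after induction. Use brains without sensors to establish background, and add an insensitive reference fluorophore if you have a spare channel.

The crucial step is to challenge each genotype at each age. For iNap1, try 100 µM cumene hydroperoxide and then 40 µM NADPH. For HyPerRed, try 600 µM peroxide and then 10 mM pyruvate. Those amounts are for permeabilized larval tissue, so you may need to tune them. Keep only ages where every group is visible and responds. List dark brains as unmeasurable, with numbers per genotype, since ratios near background mean nothing.

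Where iNap1 works, check saturation, as its Kd of about 2 µM lets it stay bright despite depletion. Taking R as sensor divided by reference, use the challenge extremes to compute (Rbaseline − Rmin)/(Rmax − Rmin). A result near one suggests saturation. Run a separate pH control too.

For day 25, set flies aside for fixation. Stain for 4-hydroxynonenal and divide by N-cadherin in a consistent optic lobe region. That measures lipid damage without the sensors, though it won't give you either metabolite's concentration. Also test whether food with 0.36 mM ascorbate and 0.46 mM α-tocopherol reduces the degeneration.

Support for this kind of sensor loss is sparse and qualitative, and its timing and mechanism aren't established, so don't present darkness as proof of stress. If older brains pass the checks, you can certainly image them.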